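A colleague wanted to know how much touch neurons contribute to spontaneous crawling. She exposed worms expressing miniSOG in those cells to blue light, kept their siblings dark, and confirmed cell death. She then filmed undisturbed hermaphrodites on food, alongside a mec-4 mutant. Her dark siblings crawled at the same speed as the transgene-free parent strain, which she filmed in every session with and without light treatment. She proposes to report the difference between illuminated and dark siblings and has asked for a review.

Data like these come from two groups that share a transgene and differ in light exposure, so their difference measures what illumination adds. That can understate the neurons' contribution if the transgene has already impaired crawling. Touch neuron miniSOG can do this in the dark, leaving both groups slow. The defect is poorly characterized and reports are mixed, so each strain needs its own check.

Here the dark siblings keep pace with the parent strain, and light alone leaves that strain's speed unchanged. Her controls are sound, and she should proceed as proposed:

1. Apply the same settling period and recording window to every video. Thirty minutes of settling and 15 of recording is a reasonable choice. Her use of hermaphrodites on food suits the question, because the lethargy of touch-insensitive worms is much weaker off food and mutant males stay active.

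2. Calculate each worm's mean speed, using identical tracking settings throughout.

3. Average the worms on each plate, since animals that share a plate are not independent replicates.

4. Estimate illuminated carrier speed minus dark carrier speed from those plate means, with day as a blocking factor, and give a 95% confidence interval.

5. Show the mec-4 loss-of-function mutant beside that estimate, so that readers can see whether the assay detects slowing. Include the parent strain in the same figure.

6. Read the result at face value. Slower crawling after ablation supports a role for the neurons. A narrow interval around zero, provided the mutant is slow, is an informative null under these conditions. A wide interval spanning zero leaves the question open.

The sibling comparison is valid for this strain, and she can complete it with the recordings she already has.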